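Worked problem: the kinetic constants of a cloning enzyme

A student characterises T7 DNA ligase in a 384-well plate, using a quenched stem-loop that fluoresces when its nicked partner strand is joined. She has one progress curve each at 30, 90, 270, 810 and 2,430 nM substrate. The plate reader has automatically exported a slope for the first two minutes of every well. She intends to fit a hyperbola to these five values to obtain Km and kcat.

The exported slopes conceal whether each curve rose promptly. At high concentrations, a molecular beacon's response can be delayed, and including the resulting shallow slopes should bias both constants downward. Trouble may start around 300 nM, although evidence for a general limit is sparse. She may have only two or three usable points.

She should therefore repeat the plate with eight triplicate concentrations between 10 and 225 nM. Extra wells at 300, 600 and 1,200 nM help locate her own limit, and the cutoff belongs safely below any lag or decrease in rate.

A decrease needs independent confirmation before it is called inhibition. For this, she ligates end-labelled, quencher-free DNA under matching conditions, stops early, and calculates product from a urea gel as fraction ligated times substrate concentration.

Accepted slopes are divided by the difference between sealed and nicked calibration slopes and fitted to v = Vmax[S]/(Km + [S]). Then kcat equals Vmax/[E]. A series ending near twice Km is acceptable, provided she reports the uncertainty and the estimates survive removing its highest point.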